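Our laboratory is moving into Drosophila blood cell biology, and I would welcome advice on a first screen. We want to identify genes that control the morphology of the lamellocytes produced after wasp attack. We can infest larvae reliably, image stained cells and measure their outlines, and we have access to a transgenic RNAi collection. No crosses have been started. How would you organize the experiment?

Build it around Tep4-Gal4, Bloomington stock 76750. A lamellocyte marker line seems the natural choice, but atilla-Gal4 and msnF9-Gal4 switch on late in a process lasting only about two days. Tep4-Gal4, nominally a progenitor driver, covers both the precursors and the finished cells, where it is stronger than atilla-Gal4.

Run a pilot at 25°C with luciferase RNAi against frl, Rac2 or Cdc42 RNAi. Proceed once the positive control produces star-shaped lamellocytes. Leave out WAVE and Arp2/3, whose depletion would make a working screen appear broken by leaving shape intact.

Then test two or more lines per gene. Give cells from infested third instars an hour on glass coated with 0.5 mg/ml concanavalin A, fix, and label actin and Atilla. Record area, dorsal ruffles and circularity (4π × area / perimeter²).

Protein loss is documented for Frl and WAVE, so verify other targets by immunostaining, using the unaffected plasmatocytes nearby as your reference. Retest with a later driver if lamellocytes become scarce, and assay encapsulation separately before calling a hit an immune defect.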